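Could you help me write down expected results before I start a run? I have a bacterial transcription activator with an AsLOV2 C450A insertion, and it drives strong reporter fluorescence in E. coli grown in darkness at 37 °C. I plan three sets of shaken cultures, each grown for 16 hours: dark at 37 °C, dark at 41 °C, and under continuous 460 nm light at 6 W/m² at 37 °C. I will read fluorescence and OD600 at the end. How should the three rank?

Reporter output from a C450A hybrid can still respond to blue light when the exposure lasts for hours. Predict high output in the dark at 37 °C and low output in both other sets.

Because the mutation removes the cysteine that bonds to the flavin, it is tempting to rank the two 37 °C sets equally. That is reasonable only for brief handling light. Sustained illumination probably reduces the flavin and produces a lit-like conformation without the bond, and shaking does not guarantee protection.

1. Calculate dose as irradiance multiplied by time. Yours is 6 W/m² × 57,600 s, or about 350 kJ/m², which is enough to switch such hybrids.
2. Write down roughly tenfold or greater repression for both light and heat. The light figure is a first estimate borrowed from the thermal response, since both stimuli produce an off state.
3. Add two strains to every set. The activator without the insertion reveals nonspecific effects, and a strain without the activator defines background.
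4. Keep both dark sets covered throughout growth. Stray light could lower your reference and hide the thermal response.
5. Measure the liquid temperature under the lamp, because a few degrees of warming can imitate a light response.
6. Divide fluorescence by OD600. Fold repression is the dark 37 °C value divided by the treated value.
7. Check that the hybrid falls toward background while the insert-free activator stays high.

The evidence for light switching in these hybrids is narrow, the mechanism is inferred, and the minimum dose is unknown. To find what your construct tolerates, add cultures lit for shorter periods and harvest them all at the same age.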